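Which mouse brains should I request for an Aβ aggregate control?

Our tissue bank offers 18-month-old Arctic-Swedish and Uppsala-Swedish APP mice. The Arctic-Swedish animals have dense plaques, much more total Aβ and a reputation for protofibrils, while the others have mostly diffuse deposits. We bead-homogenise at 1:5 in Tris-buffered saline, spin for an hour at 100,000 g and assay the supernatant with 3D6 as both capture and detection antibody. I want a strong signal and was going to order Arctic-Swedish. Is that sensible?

**Best answer:** Yes, order the Arctic-Swedish brains.

Choosing by total Aβ or by a reputation for protofibrils can mislead when the extract is cleared at only about 16,000 g. That spin removes most dense plaque cores but leaves large aggregates suspended, probably including pieces of diffuse plaques broken up by the beads. A line with loose deposits, such as Uppsala-Swedish, can then give the strongest signal despite having less Aβ overall and fewer small oligomers.

You spin for an hour at 100,000 g, however, which sends that large material into the pellet. The diffuse deposits therefore offer you no advantage. Your assay sees the aggregates that stay soluble after ultracentrifugation, and aged Arctic-Swedish brain is the better bet for those.

Prepare the tissue as you planned and take off the supernatant without disturbing the pellet. Run an ordinary dilution series on the first extract to find the dilution that gives your target signal. Multiply that dilution factor by the supernatant volume to see how much working control each brain provides.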